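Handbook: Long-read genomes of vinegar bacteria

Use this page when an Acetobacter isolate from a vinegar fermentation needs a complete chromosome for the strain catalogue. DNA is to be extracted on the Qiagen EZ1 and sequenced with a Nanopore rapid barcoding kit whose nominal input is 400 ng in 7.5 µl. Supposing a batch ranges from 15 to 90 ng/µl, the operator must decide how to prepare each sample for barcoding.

1. Read each extract on the Qubit and calculate the mass in 2 µl. Do not raise the volume to reach 400 ng. More than 2 µl of EZ1 eluate inhibits rapid library preparation, a finding from bench practice rather than a documented comparison.

2. Compare that mass with 125 ng. Roughly this much unpurified DNA can close a Salmonella Heidelberg chromosome with SQK-RBK004 and R9.4.1 flow cells. Take it as the starting value for Acetobacter.

3. If the mass is near or above that figure, combine 2 µl of eluate with 5.5 µl of water. This limits how much inhibitor reaches the transposase.

4. If it is far lower, clean the extract, because such small inputs are untested. Add 1× AMPure beads, flick, wash as directed and air-dry for up to 20 minutes. Elute in 20 µl of water, requantify and use up to 400 ng in 7.5 µl.

5. Sequence twelve barcodes for 48 hours. Assemble with Flye, and try Canu on any chromosome left open.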